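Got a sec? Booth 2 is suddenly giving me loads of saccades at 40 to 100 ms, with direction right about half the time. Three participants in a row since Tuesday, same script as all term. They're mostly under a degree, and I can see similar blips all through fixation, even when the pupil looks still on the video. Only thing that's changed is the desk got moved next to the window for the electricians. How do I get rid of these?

It's most likely daylight from the window. Its infrared disrupts the corneal reflection, so calculated gaze jumps while the pupil stays still, and your software calls that a saccade. Chance direction and blips throughout fixation both fit.

Move the desk back, or cover the window with foil-backed card, as ordinary blinds can leak infrared. Then reset the pupil and corneal reflection thresholds and recalibrate. To confirm it, record 30 seconds of a colleague fixating with the window uncovered and then covered, watching for a flickering or second glint.

If covering it changes nothing, check whether the move loosened the camera or altered its focus or distance, and whether the desk wobbles. After that, try the original power socket with the electricians' equipment off. Failing that, borrow another booth, or use pupil-only tracking with a firm chinrest if your tracker allows it.

Your three participants may be salvageable. Reprocess them taking the first saccade over 2 degrees, then exclude latencies under 80 ms, so a blip doesn't cost you the real response behind it. Check some traces by eye, apply the same rule to the whole term's data, and flag those sessions. Do fix the booth before the next person, though, as the noise can also blur onset times.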